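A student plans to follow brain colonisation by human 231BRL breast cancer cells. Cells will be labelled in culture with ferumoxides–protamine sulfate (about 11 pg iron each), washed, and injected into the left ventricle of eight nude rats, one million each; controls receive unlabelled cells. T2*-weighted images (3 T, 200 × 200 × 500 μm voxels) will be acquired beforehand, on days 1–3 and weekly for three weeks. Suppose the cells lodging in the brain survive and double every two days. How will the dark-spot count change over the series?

A dark spot on a T2*-weighted image arises from the field disturbance around iron, and the cells make no new label as they grow. Starting from 11 pg and doubling every two days, the average cell holds about 4 pg on day 3, 1 pg on day 7, 0.09 pg on day 14 and under 0.01 pg on day 21. Meanwhile, each founder produces roughly 1,400 descendants.

Division alone need not erase a spot, because daughters that stay within one voxel keep their combined iron there. However, 11 pg in a 20 nl voxel at 3 T is already near the detection limit, so the clearest early spots probably represent small clusters or heavily loaded cells. A severalfold loss of contrast would hide most of them. Such a loss is likely over these weeks, as descendants spread along vessels and lysosomes dissolve the biodegradable ferumoxides into iron that is stored in much less magnetic forms or exported. The exact timing depends on those processes as well as on the doubling rate.

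A few spots could persist where iron remains concentrated or passes to macrophages, and late haemorrhage could add others. These should be a minority, and the unlabelled controls will help identify vessels and bleeding.

The count should therefore rise from baseline to a peak on days 1–3, fall substantially by about the end of the first week or during the second, and approach background by weeks 2–3, even though every deposit survives and grows. Controls should show few or no new spots throughout. The decline must not be read as tumour cell clearance. Early spot counts can map seeding, but later burden needs bioluminescence, T2-weighted or gadolinium-enhanced imaging once lesions are large enough, and human-specific histology alongside Prussian blue.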